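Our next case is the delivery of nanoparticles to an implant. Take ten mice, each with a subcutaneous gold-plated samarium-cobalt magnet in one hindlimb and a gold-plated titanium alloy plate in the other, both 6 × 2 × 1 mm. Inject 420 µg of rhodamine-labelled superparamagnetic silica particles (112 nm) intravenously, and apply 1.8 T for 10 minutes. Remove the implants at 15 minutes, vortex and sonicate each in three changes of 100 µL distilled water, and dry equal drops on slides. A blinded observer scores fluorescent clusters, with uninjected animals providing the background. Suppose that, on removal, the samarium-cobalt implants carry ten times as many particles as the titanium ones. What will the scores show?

Superparamagnetic particles lose their magnetization when the field is removed, but samarium-cobalt is a permanent magnet and takes its field into the wash tube. We score only what leaves the implant, so we must ask whether the two materials release their particles equally well.

Ordinary sticking would affect both gold surfaces similarly and preserve the ratio. Magnetic retention affects only one. Sonication may dislodge particles from the magnet, but in 100 µL they remain within a few millimetres of it and are drawn back, especially the clusters that we want to count. Each fresh wash has the same problem, while particles freed from titanium stay suspended.

We should therefore expect the scores to understate the tenfold difference, probably severely. If, for illustration, the magnet releases 5% of its load and titanium releases 80%, titanium will actually score higher. We cannot predict the exact ratio, and similar scores would not mean that targeting had failed. We should instead image the particles directly on the implants, or dissolve the silica and measure the released dye, checking recovery with known loads.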